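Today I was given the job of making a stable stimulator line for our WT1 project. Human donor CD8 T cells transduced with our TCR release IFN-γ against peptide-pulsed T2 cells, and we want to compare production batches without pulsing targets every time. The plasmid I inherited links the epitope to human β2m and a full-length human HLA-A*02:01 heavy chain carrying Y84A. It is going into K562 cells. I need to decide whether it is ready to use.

A hasty verdict would condemn this plasmid just because it combines HLA-A2 with Y84A, and would cost me an unnecessary rebuild. The failure I am remembering concerns chimeric single-chain trimers, in which HLA-A2 α1 and α2 are joined to H-2Kb α3. Built with mouse β2m and either Y84A or a disulfide trap, those can fail to stimulate a working TCR at all. There I would begin with human β2m, native Y84 and H74L, without knowing which change was essential.

My heavy chain is human throughout, and so is its β2m. This is a conventional trimer, for which Y84A is an established way to accommodate the peptide linker. I will use it as it stands.

The usual checks apply. I will transduce K562, sort for surface HLA-A2, and make a matching line with an unrelated epitope. Then I will measure IFN-γ against both, alongside pulsed T2 cells. If the response is specific, I will bank the line and start comparing batches, remembering that tethered peptide says nothing about natural WT1 processing.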